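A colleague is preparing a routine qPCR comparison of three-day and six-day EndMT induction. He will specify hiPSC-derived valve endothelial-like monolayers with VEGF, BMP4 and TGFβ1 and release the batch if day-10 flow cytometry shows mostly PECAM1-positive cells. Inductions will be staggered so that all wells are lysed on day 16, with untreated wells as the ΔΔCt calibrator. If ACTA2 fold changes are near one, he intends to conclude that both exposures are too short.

That conclusion requires an endothelial calibrator, which day-10 cytometry cannot guarantee. These monolayers can lose PECAM1 and NFATC1 and become mesenchymal by day 16 with no treatment. Because ΔΔCt sets the calibrator to one whatever its state, a transition in every well would read as no response.

He should collect day-10 RNA too, and express PECAM1, NFATC1 and ACTA2 in all day-16 samples relative to it, staining sister wells on both days. Not every lab sees this drift, so steady markers in untreated wells mean he keeps his recipe.

Falling endothelial markers with rising ACTA2 call for a parallel run of the default recipe. Progenitors made in E6 with Wnt3a/BMP4 and then FGF2/BMP4 receive 100 ng/mL VEGF as their sole growth factor from day 4, and calibrator wells remain in it until lysis. In iLB C16bm-s16 on Matrigel, this gives almost 90% PECAM1-positive cells at day 10 and largely stable controls. He should switch once his own cells show adequate yield and stability, then compare the two exposures against that calibrator.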